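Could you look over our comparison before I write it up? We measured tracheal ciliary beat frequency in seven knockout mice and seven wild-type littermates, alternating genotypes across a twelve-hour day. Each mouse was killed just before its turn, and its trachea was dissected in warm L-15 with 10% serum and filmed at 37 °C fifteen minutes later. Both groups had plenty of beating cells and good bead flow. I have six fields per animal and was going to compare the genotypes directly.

Average the six fields for each mouse and compare genotypes as you intended, reporting the difference and its confidence interval with the mouse as the unit. Bath-related drift becomes a concern when excised trachea waits for hours, slowing in glucose-free salts or gaining roughly a third in frequency with glucose. Although your working day was long, every specimen was filmed after just fifteen minutes, so none had time to drift that way. Keep your medium and your analysis. You need neither a holding-time correction nor extra stored controls.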